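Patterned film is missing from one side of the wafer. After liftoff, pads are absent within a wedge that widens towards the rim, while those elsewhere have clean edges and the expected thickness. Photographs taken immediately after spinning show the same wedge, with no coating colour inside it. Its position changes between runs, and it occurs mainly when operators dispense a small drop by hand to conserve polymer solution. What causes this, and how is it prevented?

The polymer is failing to cover the wafer during spinning, almost certainly because the drop is too small or off centre. Liquid runs outwards along paths it has already wetted, leaving a dry wedge where no pads can form.

- Centre the dispense with a pipette guide and use a fixed, bubble-free volume, starting around 2 to 3 mL for a 100 mm wafer.
- Spread at 500 rpm for 5 to 10 seconds before the final spin.
- If a generous, centred puddle still pulls back, improve wetting with a brief oxygen plasma.

One wafer with excess solution should confirm the cause, after which you can reduce the volume stepwise. Check for complete coating colour before baking, while rework is easy.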